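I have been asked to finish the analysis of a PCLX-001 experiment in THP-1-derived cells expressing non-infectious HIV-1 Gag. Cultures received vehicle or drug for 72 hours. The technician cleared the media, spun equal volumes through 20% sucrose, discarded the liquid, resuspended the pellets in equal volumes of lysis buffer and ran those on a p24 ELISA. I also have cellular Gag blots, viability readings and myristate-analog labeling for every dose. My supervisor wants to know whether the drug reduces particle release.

I will divide each treated ELISA value by its matched vehicle value and read that ratio as relative particle release. Before committing to that, I thought about when p24 misleads with this drug. The ELISA detects Gag whether or not it is in a particle. When myristoylation is inhibited, unassembled Gag apparently still leaves cells in soluble form, so p24 in whole medium can roughly triple in a macrophage-like line while particles become undetectable.

That requires soluble Gag to reach the assay well. Our technician loaded resuspended sucrose pellets, and the soluble protein went out with the discarded liquid. These readings already measure particle-associated Gag, so I need no further separation and can do the ordinary analysis.

1. I will keep the doses that lower myristate-analog incorporation without lowering viability, because a dying culture says little about assembly.
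2. I will subtract the blank, convert absorbances with the standard curve and correct for dilution. Anything below the quantification limit will be reported as below that limit.
3. Within each replicate, I will calculate relative release as treated pellet p24 divided by vehicle pellet p24. The starting and resuspension volumes were equal, so they cancel.
4. I will calculate the same ratio for cellular Gag, after correcting the blots for loading, to see whether the cells simply contain less protein.
5. I will plot both ratios against dose, show the spread among independent replicates and label the ELISA axis "pelleted p24, relative to vehicle".

If pellet p24 falls while cellular Gag and viability hold steady, I will report that the drug reduces particle release. If cellular Gag falls in proportion, reduced Gag supply could explain the change, and I will say so. The data I have are enough to answer the question.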